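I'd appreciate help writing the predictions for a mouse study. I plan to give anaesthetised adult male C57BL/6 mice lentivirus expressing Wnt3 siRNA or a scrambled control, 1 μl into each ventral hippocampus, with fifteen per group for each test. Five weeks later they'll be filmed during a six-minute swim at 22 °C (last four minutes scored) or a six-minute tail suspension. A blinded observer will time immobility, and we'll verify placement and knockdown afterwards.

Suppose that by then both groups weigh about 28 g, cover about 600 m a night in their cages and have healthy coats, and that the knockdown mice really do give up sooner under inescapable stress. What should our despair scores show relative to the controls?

I start from what the observer times: a mouse that gives up sooner spends longer floating or hanging still, so its score should rise. Could general sluggishness or different buoyancy distort that? With matching weights, nightly distances and coat condition, I see little room for a physical difference large enough to matter.

Next I wonder whether discarding the first two minutes of the swim could hide the effect. C57BL/6 mice often begin floating within that period and are fairly immobile afterwards. To erase the difference, though, controls would have to be near the 240-second ceiling, or knockdown would have to affect only the first bout of struggling. Mice normally alternate between effort and rest throughout, so I expect earlier quitting to shorten later bouts too. The gap could narrow without disappearing, and the films will provide latency anyway.

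I also think about this strain's habit of climbing its tail during suspension. Climbers no longer face the same inescapable situation, and excluding several would weaken the comparison. That is worth preventing with a short, light plastic cylinder over the tail, but it gives me no reason to reverse the prediction.

I would write that Wnt3 knockdown mice will have higher despair scores than scrambled controls, with more immobility in both the final 240 seconds of the swim and the full 360 seconds of suspension. My rough guess is a difference of tens of seconds, with shorter latency to first immobility as a secondary prediction.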